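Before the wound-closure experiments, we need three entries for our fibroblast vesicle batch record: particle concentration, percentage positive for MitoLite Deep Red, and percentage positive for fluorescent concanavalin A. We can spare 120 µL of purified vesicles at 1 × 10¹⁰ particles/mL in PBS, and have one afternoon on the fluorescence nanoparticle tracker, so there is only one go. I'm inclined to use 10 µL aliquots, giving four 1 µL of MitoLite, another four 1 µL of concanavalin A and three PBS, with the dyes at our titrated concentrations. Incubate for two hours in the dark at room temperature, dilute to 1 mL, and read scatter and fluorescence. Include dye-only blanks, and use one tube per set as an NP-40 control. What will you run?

My eleven aliquots use 110 µL, and the hundredfold dilution gives about 1 × 10⁸ particles/mL, which should suit the tracker. The question is whether those tubes will still represent the batch when I read them.

Dye aggregates could pass for labelled vesicles, but the concentrations are titrated, and I have both dye-only blanks and detergent controls. Concanavalin A could cross-link vesicles, but that would show as fewer, larger particles than in the PBS tubes. Bleaching and dim small vesicles may lower the percentages, so these will mean detectably positive at my settings. None of that needs more tubes.

What I couldn't interpret is a low count across all three sets. It might mean a weaker batch than I thought, or vesicles stuck to the plastic. Each tube holds only 10⁸ particles in 10 µL of protein-free PBS for two hours. At around 100 nm across, they would together cover about a square millimetre, far less than the wetted wall. I don't know how many will stick, but the PBS controls face the same loss, so replicates could agree nicely on the wrong concentration, which would then set my wound-closure doses. Selective sticking could skew the percentages too. Albumin might help, but it could add background particles that I have no time to troubleshoot.

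I'll run the eleven aliquots and blanks as planned, using protein low-bind tubes for incubation and dilution. While they incubate, I'll dilute the spare 10 µL straight from the stock to 1 mL and read it immediately in scatter, taking that as the recorded concentration. Each percentage will be the blank-corrected fluorescent count over the same tube's scatter count, averaged across the three detergent-free replicates. If the incubated PBS tubes fall well below the fresh reading, I'll record the percentages as applying only to the recovered particles.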